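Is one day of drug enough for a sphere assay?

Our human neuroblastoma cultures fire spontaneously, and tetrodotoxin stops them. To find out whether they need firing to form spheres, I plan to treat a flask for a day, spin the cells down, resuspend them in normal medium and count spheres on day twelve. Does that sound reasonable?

Keep the blocker present for all twelve days, replace it at every feed, and confirm that firing stays suppressed. Cells released from a day of silence can overshoot their original activity, so your schedule might increase sphere formation even if firing is what drives it.

Compare continuous treatment with vehicle to answer your question, and keep the one-day exposure as a separate, possibly stimulated group. This reversal may not carry over from lung cancer to neuroblastoma, so check phospho-CREB before treatment, during it and several times after removal.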